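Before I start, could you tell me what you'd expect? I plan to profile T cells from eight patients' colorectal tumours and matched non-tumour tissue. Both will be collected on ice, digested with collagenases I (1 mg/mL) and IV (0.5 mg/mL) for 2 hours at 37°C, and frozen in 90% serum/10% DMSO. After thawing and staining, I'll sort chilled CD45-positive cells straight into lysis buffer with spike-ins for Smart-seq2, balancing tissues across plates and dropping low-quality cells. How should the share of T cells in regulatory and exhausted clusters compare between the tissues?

I'll start from the biology. Colorectal tumours recruit and expand regulatory T cells, and persistent antigen exposure pushes some CD8 cells towards exhaustion. Non-tumour bowel holds mostly resident and effector memory cells, with a smaller regulatory population. The question for me is whether the handling could erase or manufacture that contrast.

Two hours at 37°C gives cells plenty of time to induce FOS, JUN, heat shock genes and some activation genes, and chilling afterwards won't undo that. To change the answer, though, digestion would have to rewrite cell identity, or do so very differently in the two tissues. Regulatory cells are recognised by FOXP3, IL2RA and CTLA4 together, and exhausted cells by a programme including PDCD1, HAVCR2, TOX, ENTPD1 and CXCL13. These established states should largely survive, and both tissues get the same treatment. I'd expect a shared stress signature, and would avoid defining exhaustion from early response genes such as NR4A1.

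I also wonder about selective loss during freezing, thawing and quality filtering. Activated cells may recover somewhat less well, which could shift the absolute percentages. But T cells generally tolerate serum and DMSO well, and erasing a severalfold enrichment would take a severalfold bias against these subsets specifically in tumour samples. That seems unlikely. Enzymatic clipping of surface markers worries me less still, because the sort uses robust CD45 and the subsets are assigned from RNA.

I therefore expect both regulatory and exhausted clusters to make up a larger share of T cells in the tumours. As rough estimates, regulatory cells might be 10 to 25% in tumour against under 10% in matched tissue, with exhausted cells going from scarce to a clear minority. The regulatory increase should be the more consistent across patients, while exhaustion will vary more and probably be strongest in any mismatch-repair-deficient tumours. I'd go ahead as planned.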